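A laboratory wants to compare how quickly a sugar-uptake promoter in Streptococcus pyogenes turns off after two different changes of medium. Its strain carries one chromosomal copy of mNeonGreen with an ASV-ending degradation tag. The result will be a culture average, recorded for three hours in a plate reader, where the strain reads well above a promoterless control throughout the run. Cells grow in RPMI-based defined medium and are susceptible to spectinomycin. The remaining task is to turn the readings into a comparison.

The ASV tag causes trouble in this species when single cells must be seen by widefield microscopy. It leaves so little reporter that they are almost invisible, and the milder LDD tag is then preferable. This experiment, however, pools light from whole wells, and the signal stays clear of background. Keep ASV, whose faster turnover helps reveal shutdown.

Record fluorescence and optical density in replicate wells for each medium. Subtract the fluorescence of promoterless cultures at matching density. In parallel wells, block translation with 100 µg/mL spectinomycin, alongside a water control. Calculate k = −ln(F(t)/F(0))/t from the corrected fluorescence of the blocked wells, and obtain the half-life as ln(2)/k. Expect something around one and a half hours, but use your own value for each medium, since turnover can vary with conditions.

Then compare each untreated curve with its blocked counterpart. Total fluorescence that falls equally fast is consistent with synthesis having stopped, while a slower fall suggests continued production. Report the result as a population average.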